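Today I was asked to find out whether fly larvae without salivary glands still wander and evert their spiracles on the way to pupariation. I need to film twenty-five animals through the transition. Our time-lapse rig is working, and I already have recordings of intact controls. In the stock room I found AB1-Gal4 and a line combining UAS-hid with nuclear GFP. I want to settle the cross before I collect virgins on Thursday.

Most people would reach for AB1, but with hid I'd have no larvae to film. The same goes for C147, T155 and 34B, probably because vital tissues express them too.

I'll get GawB-derived hsp70-Gal4 and skip the heat shock. Its constant gland activity should remove the glands yet permit pupariation on fresh yeast paste, which I'll keep wet. I'll rear at 25°C and hold the filming chamber under 30°C, or hid could come on everywhere. Since survival hasn't been quantified, I'll check it first, confirming gland loss beside identically fed GFP-only controls.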